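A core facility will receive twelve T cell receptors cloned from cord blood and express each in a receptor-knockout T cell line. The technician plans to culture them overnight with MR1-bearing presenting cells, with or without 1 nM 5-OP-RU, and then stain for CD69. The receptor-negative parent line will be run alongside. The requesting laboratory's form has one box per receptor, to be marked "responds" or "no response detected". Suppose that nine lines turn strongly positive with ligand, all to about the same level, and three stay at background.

Question 1. When does an overnight CD69 measurement at one dose mislead, and does that apply here?

It misleads when equal signals are taken to mean equal ligand sensitivity. In a transduced T cell line, MR1-reactive receptors about tenfold apart in early sensitivity can look alike by the next day. Comparing sensitivity therefore calls for a titration read at about 4 hours, with a time-matched anti-CD3 control. This form, however, asks only whether each receptor responds. An overnight assay answers that question. Whether weaker receptors catch up over time or a saturating dose brings them level, a responding receptor still gives a positive result and earns the same entry.

Question 2. How should the technician carry out the assay?

She should follow her plan. She expresses each receptor and confirms surface CD3 as usual. She prepares presenting cells with 1 nM 5-OP-RU and without ligand, then combines 50,000 of them with 100,000 T cells per well, in triplicate. The receptor-negative parent receives the same treatments. After overnight culture, she washes the cells in PBS and stains for CD69, CD3ε and a presenting-cell marker, such as CD20 for a B-cell-derived line. She gates on live, single T cells and compares each line's CD69 with its own ligand-free wells and with the parent. A clear ligand-dependent rise that is absent from the parent counts as a response.

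Question 3. What should go on the form if the results are as supposed?

The similarity among the nine positive lines has no bearing on their entries, because each is judged against its negative controls and none is being ranked against another. The remaining three show no rise under the assay conditions. She should mark nine receptors "responds", mark three "no response detected", and return the form.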